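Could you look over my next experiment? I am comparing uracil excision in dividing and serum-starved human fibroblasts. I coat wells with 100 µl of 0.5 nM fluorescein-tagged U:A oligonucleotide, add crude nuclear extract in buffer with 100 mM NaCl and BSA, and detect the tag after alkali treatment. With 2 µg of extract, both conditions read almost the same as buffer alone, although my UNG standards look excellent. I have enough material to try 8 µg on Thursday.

Your signal falls when a glycosylase reaches the uracil and removes it, allowing alkali to break the strand and release the tag. The reading therefore depends on access as well as enzyme content. Other nuclear proteins probably occupy your sparse substrate, so going to 8 µg is likely to make matters worse. Inhibition can begin near 0.5 µg, though that figure rests on limited evidence.

Here is what I would do on Thursday.

1. Make the essential change, which is to supplement all extract and standard wells with herring sperm DNA at 1 µg/ml to divert those proteins.

2. Load 0.5, 1, 2 and 4 µg of each extract.

3. Describe the standards with y = A·exp(−Bx) + C, then turn each signal y into activity with x = −ln[(y − C)/A]/B. Skip readings near the plateau, and compare conditions where activity scales with load.

4. In spare wells, follow the extract with excess UNG before alkali. Less cleavage than with UNG alone means the competitor needs titrating.

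5. Include lesion-free wells, which should keep their tag, and uracil glycosylase inhibitor, which should block the UNG contribution.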